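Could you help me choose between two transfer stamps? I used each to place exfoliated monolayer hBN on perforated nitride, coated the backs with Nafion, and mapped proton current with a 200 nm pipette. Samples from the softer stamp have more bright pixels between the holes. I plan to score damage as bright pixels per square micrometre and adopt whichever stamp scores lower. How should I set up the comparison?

Your score could be counting wrinkles. Protons can cross intact hBN and travel beneath a wrinkle to a Nafion-backed hole, probably through trapped water.

First overlay your currents on AFM height and adhesion images of the coated samples, extending to neighbouring holes. Tally bright pixels on ridges that reach any hole separately. Set your brightness threshold using flat supported regions away from ridges and rims. Inspect the unconnected spots, then rank the stamps on confirmed damage. This pathway is only sparsely documented, so verify each connection before clearing the softer stamp.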